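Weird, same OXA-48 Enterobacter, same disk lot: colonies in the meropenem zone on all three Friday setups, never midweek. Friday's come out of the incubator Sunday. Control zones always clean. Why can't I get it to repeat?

Most likely it's the extra day of incubation. Friday's plates get about 48 hours, and in OXA-48 producers a less susceptible subpopulation can be invisible overnight yet form colonies by about 40 hours. Your clean controls argue against drug decay alone, though local hydrolysis of meropenem may contribute.

1. Set up duplicate plates midweek from one 0.5 McFarland suspension, ideally adding a disk with 10 µg meropenem plus 5 µg avibactam. Photograph them at 18 hours, then reincubate with your control to match the weekend timing. Late colonies with a clean control confirm the explanation. If the combination zone stays clear, they probably depend on OXA-48 or AmpC.
2. Pick a few inner colonies and confirm their identity. Compare their meropenem MICs with the parent's, promptly and after two drug-free subcultures. A stable rise suggests selected mutants, a fading rise unstable heteroresistance, and no rise transient survival. A different species means contamination. Confirming heteroresistance takes population analysis.
3. If the midweek plates stay clean at 48 hours, check what else differs on Fridays, especially inoculum density and the age of the source plate. Have someone photograph a Friday plate on Saturday too.

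For susceptibility categories, use only the standard read, at 16 to 18 hours for CLSI or 16 to 20 for EUCAST. Repeat any taken from Sunday reads, and either arrange Saturday reading or move the setup day. For heteroresistance, score a clean overnight zone as undetermined and reread at 40 hours. Even a zone that stays clean doesn't exclude it or make meropenem dependable, so keep the carbapenemase on the report.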